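Equal glow, equal firing: that would be my careless reading of calcium imaging. Yet in hippocampal slices, neurons that have switched on the gene Fos give less fluorescence per spike, for unknown reasons. Their firing in living animals is therefore probably undercounted.

My other reading concerns locating an infrared image within a stained slide. The matching score rewards any consistent pairing of regions, even tissue with bare glass, so a patch containing both can beat the true location. Both measures answer to something besides their target.

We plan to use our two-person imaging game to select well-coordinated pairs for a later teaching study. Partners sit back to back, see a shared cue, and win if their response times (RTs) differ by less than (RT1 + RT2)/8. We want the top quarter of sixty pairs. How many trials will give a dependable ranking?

My score has a second input too, and ranking on it will favour whoever has plenty of that. My equivalent of glass, or glow per spike, is the natural similarity of quick reactions. Independent players at 300 ms, with a standard deviation of 40 ms, would win about 80% of trials. More trials could just select steady racers more reliably.

Labs' results are mixed, so I'll pilot racing against deliberate coordination, with the margin smoothly narrowed for fast presses. Below 1.6 s, each RT becomes A = (exp(RT) − 1)/2.5; otherwise A = RT. A win needs a raw gap below (A1 + A2)/8. Players will hear that responding fast makes the task harder, but neither formula nor breakpoint. If racers win as often as coordinators, I'll tighten the fast margins before choosing a trial count.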